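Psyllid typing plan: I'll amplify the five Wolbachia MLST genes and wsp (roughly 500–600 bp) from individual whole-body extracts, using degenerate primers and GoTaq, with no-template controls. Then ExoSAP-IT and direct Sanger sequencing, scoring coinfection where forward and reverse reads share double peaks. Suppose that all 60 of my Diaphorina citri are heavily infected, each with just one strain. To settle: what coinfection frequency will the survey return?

For a singly infected insect to score as coinfected, something has to put a substantial second base at the same position in both reads, so I looked at what each ingredient could contribute.

GoTaq lacks proofreading, and an early error would be copied into both strands. However, direct sequencing reads the whole pool of products, and a visible secondary peak needs roughly 15 to 20% of that pool. An error could reach that share if you started from one or two templates. Heavily infected insects should supply thousands, so even a first-cycle error stays far below detection. Taq's added terminal A lies outside the sequence you score.

The degenerate primers really do introduce mixed bases, but only within the primer sites, which you trim off. ExoSAP-IT removes leftover primers and nucleotides without altering the double-stranded insert. Incomplete cleanup could give overlapping traces, and dye blobs can mimic peaks, but these would rarely produce the same two bases at the same site in both directions. Your scoring rule handles them well.

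The whole-body extract also contains host DNA and other symbionts, including Carsonella and Profftella. Could the primers pick up a second template there, or from a neighbouring sample? It would have to amplify well enough to rival abundant Wolbachia DNA. Those symbionts are too distantly related to be likely competitors, and a nuclear Wolbachia fragment or trace carryover would normally be swamped. Your no-template controls cover contaminated reagents.

I would expect the survey to return 0% coinfection, or 0 of 60, with clean single alleles at all six loci in good-quality reads. Trim the primers and poor ends before scoring, and re-amplify any isolated ambiguous position from the original extract.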